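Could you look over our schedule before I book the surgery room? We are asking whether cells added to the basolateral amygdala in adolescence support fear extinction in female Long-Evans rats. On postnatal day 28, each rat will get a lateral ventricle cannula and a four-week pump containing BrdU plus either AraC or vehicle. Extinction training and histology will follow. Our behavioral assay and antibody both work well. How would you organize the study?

I would hold the behavioral cohort until you know that AraC affects your target. Ventricular infusion mainly reaches periventricular progenitors, even over four weeks. You could end up with nearly blank control sections and normal extinction without ever having disturbed the cells you care about. Support for this limit is qualitative and gives no distance cutoff, so start with a pilot.

1. Take BrdU out of the pumps and give it intraperitoneally to every rat on each treatment day. The customary range is 50–200 mg/kg. Use the lowest dose that labels reliably and preserves growth.
2. Infuse AraC or vehicle as planned. Injecting the label does nothing to extend the inhibitor's reach.
3. Obtain relative counts in the basolateral amygdala and, as a positive control, the anteroventral periventricular nucleus.
4. Compute each region's knockdown as 1 − (mean AraC count ÷ mean vehicle count).

Start the extinction study if both counts fall. Troubleshoot delivery and dose if neither does. If just the control falls, validate an amygdala infusion or choose a different region.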